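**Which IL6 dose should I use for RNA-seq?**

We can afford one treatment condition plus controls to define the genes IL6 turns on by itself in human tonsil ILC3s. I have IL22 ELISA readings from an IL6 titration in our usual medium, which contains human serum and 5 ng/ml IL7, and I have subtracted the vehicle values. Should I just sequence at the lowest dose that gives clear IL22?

Repeat the titration first, because that dose might work only with IL7's help. IL7 can synergize with IL6 while producing little IL22 alone, and subtraction cannot remove that. Evidence is limited to one mouse line, so check yours.

Wash the cells, then test 0, 1, 10 and 50 ng/ml IL6 with and without your IL7. Compare the rises over each arm's vehicle, both per well and per living cell. Sequence without IL7 at a dose that works there. If the cells cannot tolerate withdrawal, label your signature as IL6 in the presence of IL7.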